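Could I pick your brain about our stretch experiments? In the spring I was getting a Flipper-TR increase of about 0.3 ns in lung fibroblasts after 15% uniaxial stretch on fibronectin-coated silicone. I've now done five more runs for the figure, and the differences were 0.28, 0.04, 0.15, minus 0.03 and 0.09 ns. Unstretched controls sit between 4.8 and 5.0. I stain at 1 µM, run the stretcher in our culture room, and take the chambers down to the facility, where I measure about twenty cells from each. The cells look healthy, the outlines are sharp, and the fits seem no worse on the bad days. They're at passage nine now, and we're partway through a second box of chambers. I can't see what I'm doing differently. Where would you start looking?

I'd start with the time between stretching and measuring. Cells buffer a rise in membrane tension within minutes by flattening caveolae and adding membrane, so the trip downstairs plus twenty measurements could put each run at a different point in recovery. If the chambers come off the stretcher for the journey, you are also measuring the response to release. Plot your existing lifetimes against their timestamps, and see whether the earliest cells and quickest runs carry the effect.

The remedy is to stretch on the microscope, or failing that, to lock the chamber at 15% right beside it and image at a fixed delay. Measure the same cells before and after, since your controls vary by nearly as much as the effect. Hold the temperature steady too, because cooling lengthens Flipper lifetime, and alternate whether stretched or control goes first.

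If the stretcher can't move, try fixing upstairs, since lifetime differences can survive in cells stained alive. At a set delay, with the chamber still stretched, give 4% paraformaldehyde for 15 minutes at room temperature, rinse twice and image that day against identically fixed controls. Your 0.3 ns may not all survive, so first check that fibroblasts fixed while hypotonically swollen read higher than fixed isotonic ones.

My second suspect is how much strain reaches the cells. The new chambers may seat differently or take up fibronectin less well, and cells can look healthy either way. Check whether the weak runs coincide with the second box, then photograph the same field relaxed and stretched in a chamber from each, if you have an old one left. If surface marks separate by less than 15%, adjust the clamps or travel. If the silicone stretches but the cells don't follow, plasma treat and coat with fresh fibronectin. Stay near the centre and note cell orientation, as cells lying along the axis are lengthened most.

Third comes the culture, since primary lung fibroblasts can drift towards senescence or a myofibroblast state by passage nine. That would more likely give a steady decline than erratic results, but thaw a spring-passage vial now and compare at matched density.

On the next live run, finish with a hypotonic shock by adding an equal volume of water. A clear rise points back to the stretch or its timing, while no rise means trying fresh probe and the younger cells.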